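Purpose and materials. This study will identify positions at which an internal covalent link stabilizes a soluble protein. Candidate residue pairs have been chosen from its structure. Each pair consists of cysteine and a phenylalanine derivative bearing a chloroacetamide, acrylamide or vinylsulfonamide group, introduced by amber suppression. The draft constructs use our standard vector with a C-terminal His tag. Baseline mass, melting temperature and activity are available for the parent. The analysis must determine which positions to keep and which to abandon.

A quick ranking of nickel-purified samples could reject good positions. With these electrophiles, His-tagged preparations can contain dimers and oligomers even where the same design, made tag-free, is mostly monomeric. We will therefore reject no position on the basis of tagged material alone.

1. We will omit the tag from each gene, or insert a TAA stop before it. Proteolytic removal could come after chains have already joined.
2. We will purify by ion exchange, choosing resin and pH from the protein's isoelectric point and stability. For myoglobin, this means lysis in 20 mM potassium phosphate, 10 mM NaCl, pH 6.0, followed by SP Sepharose Fast Flow with a linear gradient to 500 mM NaCl over 60 minutes at 1 mL/min. Fractions will be checked for amber-truncated chains.
3. Full-length protein will be concentrated, incubated overnight near pH 8.5 to encourage closure, and exchanged into 50 mM potassium phosphate, pH 7.0.
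4. We will estimate stapled, parent-like and dimeric fractions by SDS-PAGE densitometry beside the parent. Long-range staples should migrate faster. Residual dimer, which can amount to roughly a quarter even without a tag, will be recorded and then removed by gel filtration.
5. Chloroacetamide closure will be confirmed by a 36 Da loss. The other two reactions leave mass unchanged, so we will add iodoacetamide and interpret a 57 Da gain as unreacted cysteine.
6. Where acrylamide or vinylsulfonamide closes incompletely, we will try chloroacetamide before moving the site.
7. A position will advance only if it raises melting temperature while preserving adequate activity and any cofactor.

Support for avoiding the tag is qualitative, is confined to myoglobin, and does not distinguish tag from resin or buffer effects. If our protein proves difficult to purify untagged, we will compare both routes on the same design before committing the whole panel.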